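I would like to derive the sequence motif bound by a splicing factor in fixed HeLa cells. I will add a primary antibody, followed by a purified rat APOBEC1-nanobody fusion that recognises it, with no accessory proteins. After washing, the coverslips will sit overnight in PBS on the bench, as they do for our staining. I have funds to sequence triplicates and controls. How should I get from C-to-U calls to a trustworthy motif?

Change the overnight step first, or your motif search may have only noise to work with. Purified rat APOBEC1 fusions lacking cofactors can lose all Sanger-detectable editing at 75 mM NaCl or at 25 °C.

Bind the fusion for 1 hour on ice in PBS-based buffer, titrating around 1 µg/mL, since more or less can reduce specificity. Wash six times in cold PBS with Tween-20 and twice in cold editing buffer: 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor. Incubate in that buffer for 16 hours at 37 °C. The cold steps probably limit early editing, but complete shutdown isn't established.

Labs disagree on these limits, so test your enzyme by Sanger sequencing alongside. Use overnight duplicates at 20, 75 and 150 mM NaCl at 37 °C, 20 mM at 25 °C, and a no-enzyme control.

Keep clusters shared by all three replicates and subtract buffer-only clusters. Expect better motif enrichment but a loss of over nine-tenths of clusters, possibly including true sites. Substantial background remains, so accept only motifs enriched over a control lacking primary antibody.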